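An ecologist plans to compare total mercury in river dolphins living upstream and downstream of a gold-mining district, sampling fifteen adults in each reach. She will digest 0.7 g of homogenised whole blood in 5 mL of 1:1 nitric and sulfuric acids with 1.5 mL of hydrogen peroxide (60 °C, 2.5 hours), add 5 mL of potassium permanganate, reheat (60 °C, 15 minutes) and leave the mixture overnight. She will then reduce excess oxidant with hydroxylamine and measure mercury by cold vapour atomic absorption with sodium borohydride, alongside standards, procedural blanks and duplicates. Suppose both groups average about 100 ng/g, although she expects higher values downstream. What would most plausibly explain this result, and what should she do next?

Let's follow a mercury atom. It enters the dolphin mostly as methylmercury in fish, binds thiols in red cells, and contributes to the blood signal for weeks. In the tube, hot acid and oxidants break down its protein and convert it to mercuric ion. Could it escape or stay bound? At 60 °C, and overnight with excess permanganate, it has little opportunity to become volatile elemental mercury. That happens when we add borohydride at the instrument. We should see the purple colour persist, since leftover peroxide consumes permanganate. But modest losses would lower both groups proportionally. To hide a twofold difference, we would need downstream recovery to be half that upstream, which is implausible for the same tissue treated identically.

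Now we rewind to the river. Does the capture site tell us where our atom came from? Mining releases inorganic mercury, which must be methylated and climb the food chain, perhaps far downstream. Upstream soils and wetlands can supply methylmercury too. Meanwhile, fish migrate and dolphins may travel between reaches within the weeks that their blood records. Unless a barrier separates them, these effects could easily erase a local contrast.

We should therefore read the result as most likely real: both groups have similar recent dietary exposure, plausibly through shared prey, overlapping ranges or widespread background mercury. It does not show that mining adds nothing. She should confirm recovery with a certified blood reference material, then concentrate on methylmercury in sediment and size-matched sedentary fish from both reaches and an unmined tributary, using photo-identification to establish where the dolphins range.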